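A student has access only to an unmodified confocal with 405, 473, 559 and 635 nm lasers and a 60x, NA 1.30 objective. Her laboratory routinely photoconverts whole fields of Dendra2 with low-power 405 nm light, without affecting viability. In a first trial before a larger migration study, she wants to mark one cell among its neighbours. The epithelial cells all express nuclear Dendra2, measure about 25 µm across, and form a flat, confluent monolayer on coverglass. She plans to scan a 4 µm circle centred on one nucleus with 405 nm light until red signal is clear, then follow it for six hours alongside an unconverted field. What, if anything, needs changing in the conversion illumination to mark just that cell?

The thing I'd wonder about first is that 405 nm conversion is a one-photon process, so it happens all along the beam, and the pinhole does nothing to confine it. In thick tissue we'd mark cells above and below the target. Here, though, it's a flat monolayer, with only glass below and medium above.

Could the cone reach sideways into a neighbour? At NA 1.30, the steepest rays travel at roughly 70 degrees to the axis inside the cell. If she focuses mid-nucleus, with perhaps 3 µm of nucleus above and below, they spread about 8 µm. Add the circle's 2 µm radius and we're about 10 µm from the centre. Neighbouring nuclei are centred around 25 µm away, so, assuming they're 10 µm wide, their near edges are at about 20 µm. That's a comfortable margin, and the light is already very dilute at the cone's edge. Scatter from one cell layer should be far weaker than the dose at the target, especially as she stops once the red is clear.

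The circle is smaller than the nucleus, but that only matters if she needs complete conversion. Mobile protein will mix, and anchored protein will leave a red patch. Either identifies the cell, and neither should pass to its neighbours. Red Dendra2 is stable enough that I'd expect it to outlast six hours, and 559 nm will excite it.

What about damage? A small scan can concentrate the dose, but the dose needed to convert each molecule is about the same as in their harmless whole-field routine, and she's exposing much less of the cell. Imaging at 473 nm could cause slight background conversion, but her unconverted field would show that.

So I'd leave the illumination alone. She can scan the 4 µm circle at their usual low power until the red is clear, and follow the cell as planned.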